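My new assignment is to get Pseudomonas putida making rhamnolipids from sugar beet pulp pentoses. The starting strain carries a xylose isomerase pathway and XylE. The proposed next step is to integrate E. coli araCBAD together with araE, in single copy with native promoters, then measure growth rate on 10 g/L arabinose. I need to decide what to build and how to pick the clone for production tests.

A growth curve contains both a lag and a rate, and a respectable rate can belong to a mutant that took over during the lag. That matters here. In Pseudomonas taiwanensis with this kind of xylose module, one natively controlled copy of araE makes growth on arabinose late and uneven, whereas araCBAD alone gives a prompt start. My P. putida might behave similarly, but it is another species and findings vary from lab to lab, so I need my own comparison.

I will integrate natively regulated araC and araBAD, with no araE gene or promoter, and build the proposed version alongside. At least two clones of each will go from glucose precultures into 10 g/L arabinose together. I will follow them for up to seven days and tabulate lag apart from rate. Healthy growth on glucose will not clear either design.

One arabinose batch can be enough to enrich araE mutants, so production tests must start from the original stocks. I will use the araCBAD version unless the transporter earns its place in those curves.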